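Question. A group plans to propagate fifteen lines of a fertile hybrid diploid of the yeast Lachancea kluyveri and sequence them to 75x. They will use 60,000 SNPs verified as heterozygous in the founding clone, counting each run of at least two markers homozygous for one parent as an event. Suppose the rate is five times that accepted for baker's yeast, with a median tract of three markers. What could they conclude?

Model answer. Homozygosity predating the experiment is the obvious concern, but the markers were verified in the founder. The weaker point is that uncommon events are being picked from a vast pool without any estimate of false positives. A tiny fraction of that pool may exceed all the genuine cases. Thus, in a malaria gene family with few essential members, technical failures to disrupt dispensable genes can account for most of those labelled essential.

The pool here is 900,000 genotypes, and a single local alignment problem could satisfy the two-marker rule. Any such errors push the rate upwards, so an apparent species difference could come from the analysis. The group could claim only to have many candidates.

A median of three markers puts at least half of these in the least reliable class. In baker's yeast, tracts with fewer than ten SNPs can be false even at about 70x with unique mapping and indel realignment, probably because diploids are harder to genotype. Whether that boundary holds in Lachancea must be tested. The group should recount with a ten-SNP minimum before merging, and sequence all four spores of a tetrad from each of several lines. Genuine tracts should segregate 4:0, and artifacts 2:2 or occasionally 3:1. They should adopt the smallest cutoff from which contradictions vanish, omit unconfirmed shorter runs, and compare only with a rate filtered comparably.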